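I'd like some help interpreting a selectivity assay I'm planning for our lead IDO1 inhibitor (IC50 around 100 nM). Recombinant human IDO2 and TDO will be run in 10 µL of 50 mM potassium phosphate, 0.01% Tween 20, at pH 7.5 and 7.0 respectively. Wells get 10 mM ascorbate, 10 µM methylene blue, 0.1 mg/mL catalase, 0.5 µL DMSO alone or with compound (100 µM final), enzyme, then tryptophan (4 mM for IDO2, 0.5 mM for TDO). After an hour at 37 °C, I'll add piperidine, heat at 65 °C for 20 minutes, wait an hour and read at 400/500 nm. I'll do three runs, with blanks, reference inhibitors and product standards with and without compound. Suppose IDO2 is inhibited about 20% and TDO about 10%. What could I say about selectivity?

Your signal comes from a fluorophore formed when piperidine reacts with N-formylkynurenine, so it reports product however that product arose. Compound fluorescence could hide inhibition, and quenching could mimic it, but your product standards with and without compound would reveal either. Methylene blue and 4 mM tryptophan can also give some nonenzymatic product, especially in light, which matters because IDO2 is sluggish. An inactive enzyme over that background would look resistant to your lead. However, it would also read like the enzyme-free blank and fail to respond to the reference inhibitor, so your controls cover this.

High tryptophan could mask a competitive inhibitor. Human IDO2 has a Km of several millimolar and TDO of roughly 0.2 mM, so the IC50 shift would be around twofold or less for IDO2 and three- to fourfold for TDO. That is small against a thousandfold gap, although it means the IC50 ratio is not exactly an affinity ratio.

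Precipitation would also look like weak inhibition. Your 5% DMSO helps, and the dissolved concentration would have to fall below about 10 µM to put even hundredfold selectivity in doubt. Nothing here suggests that, though the exact bound assumes the compound stays dissolved at 100 µM.

With the controls behaving, you can say that the lead is highly selective for IDO1 in these biochemical assays: the IC50 exceeds 100 µM for both IDO2 and TDO, against about 100 nM for IDO1, giving roughly 1,000-fold selectivity or more. Report the 20% and 10% inhibition at 100 µM with the substrate concentrations. I would not extrapolate IC50 values from those small effects or use them to rank IDO2 against TDO, since 10% in particular may be indistinguishable from no inhibition.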